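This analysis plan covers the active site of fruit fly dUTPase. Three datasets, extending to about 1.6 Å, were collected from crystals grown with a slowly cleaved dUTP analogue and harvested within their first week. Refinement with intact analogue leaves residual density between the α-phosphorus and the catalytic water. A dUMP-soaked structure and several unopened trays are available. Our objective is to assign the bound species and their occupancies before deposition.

Crystallographic density averages over all bound species, and product made inside a crystal need not sit like product added from outside. It can retain its inverted pose, with the new oxygen on the attack axis, after metal and leaving-group density have gone. Soaked dUMP may relax away from that position, leaving a residual peak that mimics an intermediate.

We will therefore take our product coordinates from the unopened trays, aged without additional analogue. Harvests will bracket 3/k, where k is the first-order hydrolysis constant from drop assays. Crystals will qualify when omit maps show a clear monophosphate and no β- or γ-phosphate. We will build the product in several such crystals, beginning each from a ligand-free model.

After checking which reference places an oxygen in the residual density, we will refine tetrahedral substrate and aged product at q and 1 − q, estimating q from the leaving group. Weak leaving-group and attacking-water density will count as support for a mixture.

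Pose retention is documented for only one enzyme. Should our aged and soaked poses coincide, either will serve.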